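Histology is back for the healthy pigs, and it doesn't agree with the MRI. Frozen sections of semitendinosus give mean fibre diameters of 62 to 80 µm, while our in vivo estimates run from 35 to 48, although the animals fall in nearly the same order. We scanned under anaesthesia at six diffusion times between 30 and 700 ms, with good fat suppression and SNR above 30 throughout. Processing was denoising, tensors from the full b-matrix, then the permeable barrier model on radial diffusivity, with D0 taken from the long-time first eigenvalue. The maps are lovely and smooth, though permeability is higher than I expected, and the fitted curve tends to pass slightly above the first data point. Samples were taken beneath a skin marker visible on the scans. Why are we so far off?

My best bet is that D0 is too high. The model needs the diffusivity across the fibre interior, where myofilaments and organelles slow water more than they do lengthwise. Given the axial value, the fit explains that extra hindrance by adding membranes, then makes them leakier to match the long times. That would give small diameters, high permeability and an overshoot at 30 ms, while preserving the ranking. Smooth maps don't rule it out.

Refit region-averaged curves with D0 free. Expect roughly 0.9 times axial diffusivity, though pigs may differ from human legs. If the first residual disappears as diameters rise and permeability falls, use one shared D0 ratio across animals. Choose it from these fits, so histology remains an independent test, and shift it by ±10% to check sensitivity, since too low a D0 inflates diameters sharply. For maps, also constrain the membrane time τ around the regional estimates. Permeability then mostly reflects D0 and those bounds, so don't interpret it physiologically.

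If that falls short, check the size definition. The model yields surface-to-volume ratio, and the usual diameter of 4V/S underestimates the area-equivalent diameter of irregular fibres. Compare it with four times area over perimeter from your sections, and confirm the code isn't reporting a radius.

Histology may also read high, since unrestrained fresh muscle shortens and thickens before freezing. Check sarcomere length, although even 30% shortening adds only about 20% to diameter.

If D0 stays poorly determined, add a shorter diffusion time using a spin echo or oscillating gradients, or report MRI size as an index calibrated against histology.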